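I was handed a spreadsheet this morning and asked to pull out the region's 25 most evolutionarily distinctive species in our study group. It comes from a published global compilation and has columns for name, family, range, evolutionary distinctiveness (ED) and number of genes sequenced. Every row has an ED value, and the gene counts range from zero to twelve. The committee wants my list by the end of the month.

Some species have zero genes and still have a score, so I suspect imputation and need to find the method. A genus or family mean would overshoot by around 40%, while sharing out relatives' ED could lose up to half. Even a hybrid that is right on average could mislead here. A simple sort would mix these with tree-derived values that may be perfectly sound, and could bury a deserving species far below 25th place.

I'll take the best dated tree of the whole clade, hold its topology fixed, and sample complete trees with the absentees confined to their genus or family. Then I'll run picante::evol.distinct with type = "fair.proportion" on each and take medians. The regional filter comes last, and I'll note how often each species qualifies.

Experience elsewhere is inconsistent, so I should plot old against new, coloured by method. If tree-derived points also leave the 1:1 line, I'll examine dating and sampling.

If time runs out, imputed species get judged on independent divergence dates or reported as unresolved.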